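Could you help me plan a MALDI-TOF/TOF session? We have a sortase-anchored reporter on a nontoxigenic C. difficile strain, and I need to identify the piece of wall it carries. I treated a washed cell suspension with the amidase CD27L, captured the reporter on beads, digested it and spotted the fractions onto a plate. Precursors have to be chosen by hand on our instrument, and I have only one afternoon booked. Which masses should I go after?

Give priority to stems that have lost L-Ala. CD27L is only presumed to be an amidase, and with whole cells its products can begin at D-Glu, whether through its own action or through cellular enzymes. That happens before ionization, so it applies equally to MALDI. Amidase-based targets would then be 71.037 Da too heavy per stem.

Calculate the singly protonated peptide ending at the sorting-motif threonine. Add 372.164 for positions 2–4, 301.127 for positions 2–3, 358.149 for the Gly-ended form and 673.292 for the dimer of the first two. Keep untrimmed and partly trimmed versions as backups, since this behavior is not established across proteins and strains.

Spend most of your afternoon fragmenting the +372.164 species, which also matches an untrimmed tripeptide exactly. If Glu comes first, expect a 129.043 loss that leaves y ions shifted by 243.122, plus an 89.048 loss from C-terminal alanine. If alanine comes first, expect losses of 71.037 and 200.080. Collect enough shots to see several consistent ions, and discount any that the reporter's own residues could produce.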